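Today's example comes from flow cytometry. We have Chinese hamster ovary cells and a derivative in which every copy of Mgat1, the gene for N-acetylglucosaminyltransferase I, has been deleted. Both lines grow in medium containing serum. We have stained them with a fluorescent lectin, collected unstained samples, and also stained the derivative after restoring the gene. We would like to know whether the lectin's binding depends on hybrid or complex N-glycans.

Use the knockout as your negative and make the ordinary comparison. Gate on live single cells, subtract each line's unstained median fluorescence, and divide by the corrected parental value. Repeat with independent cultures. If binding falls towards background and returns with the restored gene, conclude that it depends on those glycans.

When would I hesitate? I would if we had deleted an enzyme that supplies a sugar donor. Another route, or sugar salvaged from serum, might then keep some receptor on the surface, and continued binding would not show that the sugar was dispensable. I would want the matching transferase knockout beside it. I would also hesitate if we were inferring binding from how well the cells grew in lectin.

But look at which gene is missing. Mgat1 encodes the transferase that opens the way to hybrid and complex N-glycans. No amount of donor can replace that enzyme. We are also measuring binding directly, in the assay we care about. The serum gives us no reason to build more mutants, and we can read the result as it stands.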